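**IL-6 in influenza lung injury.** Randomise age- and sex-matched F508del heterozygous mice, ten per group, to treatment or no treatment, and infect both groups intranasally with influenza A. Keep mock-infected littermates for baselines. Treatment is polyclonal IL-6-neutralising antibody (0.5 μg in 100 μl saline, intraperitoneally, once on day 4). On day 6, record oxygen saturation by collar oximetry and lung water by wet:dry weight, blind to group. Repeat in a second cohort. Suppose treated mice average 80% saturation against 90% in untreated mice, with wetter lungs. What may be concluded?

Let's follow a treated mouse. On day 4, already ill, it is restrained briefly and receives 100 μl of saline. The stress fades and the fluid is absorbed within hours, so neither should leave its lungs wetter two days later.

Could the foreign immunoglobulin do that by itself? The mouse meets 0.5 μg against roughly milligrams of its own IgG, and 48 hours is too short for a substantial new antibody response. Trace endotoxin in so little purified antibody should also be negligible. We would need a considerable inflammatory insult to lose ten points of saturation and gain lung water, so this explanation is unlikely even though the controls were not injected.

Now we follow the antibody, asking whether there is enough. It enters the blood over hours, persists for days and leaks into inflamed lung. We have about 3 pmol, with a theoretical capacity of roughly 140 ng of IL-6. Only a fraction will neutralise and reach the lung, but the IL-6 pool there is probably on the nanogram scale. Continuing production could use up that capacity, so meaningful partial blockade is plausible, while complete blockade cannot be assumed.

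We can conclude that treatment worsened oxygenation and oedema, most likely because IL-6 helps protect these heterozygotes during days 4 to 6. Matched non-immune IgG and a measurement of IL-6 activity would firm up that attribution. We haven't shown whether IL-6 acts through viral control or tissue protection, or that it explains any difference from wild-type mice.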